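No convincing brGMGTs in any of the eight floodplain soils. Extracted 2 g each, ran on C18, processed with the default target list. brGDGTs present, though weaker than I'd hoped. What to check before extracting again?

Check the processing first. The default list may omit brGMGTs or assign them to brGDGTs Ib, IIb and IIIb, which have identical masses. They may also simply be below detection, as they are often scarce in aerated soils.

1. Plot m/z 1019.994, 1034.010 and 1048.025 across the whole raw run, plus ammonium and sodium adducts if using electrospray. For brGMGT-1a, look first for a possibly double peak in the minute after Ia, though its position may vary with your method. A window set early, as for isoprenoid GMGTs, could miss it. Look for peaks additional to the one-ring brGDGTs, then check that their MS/MS lacks the usual loss of one alkyl chain.

2. Inject a known positive extract, if you can borrow one. If that fails too, fix the method before using more soil.

3. Compare your internal standard, if added, with a clean solution, and run a fivefold dilution. A much smaller than fivefold drop indicates suppression, which calls for silica cleanup. A weak standard without suppression suggests preparation losses.

4. Rinse the original extract vials with isopropanol and sonicate, since tetraethers redissolve poorly in methanol alone. If suppression is low, concentrate your best extract fivefold and reinject.

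If nothing appears, extract 10 g of just the wettest, most organic soil, with cleanup. Strong brGDGTs and a working positive control would then justify reporting brGMGTs as not detected, with an upper limit relative to brGDGT Ia.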